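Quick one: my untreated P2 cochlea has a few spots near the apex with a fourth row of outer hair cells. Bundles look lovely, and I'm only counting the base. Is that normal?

Yes, that's normal. Short stretches of a fourth outer hair cell row are common in healthy mouse cochleae, especially toward the apex, where patterning is less strict. How often you see them varies with strain. With good bundles and no treatment, there's nothing to fix, and they won't affect your basal counts.

A few habits will keep those counts comparable:

- Count at the same distance from the basal end each time, over a measured length such as 200 µm, and report cells per 100 µm.
- If an extra cell or short fourth row turns up in a counting window, include it and make a note, using the same rule for every group.
- Stay clear of the cut end and the hook, where dissection damage is more likely to distort your numbers.

As a rough check, expect about three to four outer hair cells for every inner hair cell in an intact stretch. Apical bundles will also look less mature than basal ones at P2, because development runs from base to apex.

I'd only look further if the extra row ran continuously over a long distance, extended well into the base, or came with misoriented bundles, particularly in a mutant line. A few apical patches are none of those, so keep the sample and carry on counting.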